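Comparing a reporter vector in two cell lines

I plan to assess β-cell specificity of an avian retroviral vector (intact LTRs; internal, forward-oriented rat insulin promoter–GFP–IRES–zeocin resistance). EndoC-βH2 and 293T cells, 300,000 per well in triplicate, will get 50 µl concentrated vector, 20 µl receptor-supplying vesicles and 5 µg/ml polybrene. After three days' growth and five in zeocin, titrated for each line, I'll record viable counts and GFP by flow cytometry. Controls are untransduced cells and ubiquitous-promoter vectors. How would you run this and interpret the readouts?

Your two readouts report insulin promoter activity only if that promoter supplies the RNA being translated, so consider what else transcribes the cassette. An intact avian retroviral LTR is active in human cells, including 293T. Because your insert faces forward, transcripts from the 5′ LTR run through the insulin promoter, GFP, the IRES and the resistance gene. GFP should be translated poorly from these, since it lies behind a long leader with upstream start codons. The IRES, however, recruits ribosomes internally and will make resistance protein wherever the transcript began. Modest expression can be enough for survival, so this is likely to be a large effect. Titrating zeocin on untransduced cells won't remove it, and neither of your controls isolates it.

The LTR enhancer could also stimulate the internal promoter, or splicing could produce a translatable GFP message. That may give some dim GFP in 293T, but it is unlikely to erase the contrast with β cells. Separately, 293T cells divide much faster than EndoC-βH2, which favors both transduction and outgrowth and could shift raw counts many-fold over eight days.

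I would expect zeocin-resistant cells in both lines, with EndoC-βH2 survivors largely GFP-positive and 293T survivors largely negative or dim, and possibly more numerous. Survival in 293T would therefore not show that the insulin promoter lacks specificity, and zeocin alone will not purify β cells with this vector. Run flow at day three, before selection, and again at day eight with and without zeocin, splitting 293T to keep them subconfluent. Judge specificity from GFP frequency and intensity in unselected cells, normalized to the ubiquitous-promoter vector in each line and ideally to vector copy number. Add a promoterless GFP–IRES–resistance vector to measure LTR-driven survival. If you need β-cell-specific selection, use a self-inactivating backbone or reverse the cassette with its own polyadenylation signal.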